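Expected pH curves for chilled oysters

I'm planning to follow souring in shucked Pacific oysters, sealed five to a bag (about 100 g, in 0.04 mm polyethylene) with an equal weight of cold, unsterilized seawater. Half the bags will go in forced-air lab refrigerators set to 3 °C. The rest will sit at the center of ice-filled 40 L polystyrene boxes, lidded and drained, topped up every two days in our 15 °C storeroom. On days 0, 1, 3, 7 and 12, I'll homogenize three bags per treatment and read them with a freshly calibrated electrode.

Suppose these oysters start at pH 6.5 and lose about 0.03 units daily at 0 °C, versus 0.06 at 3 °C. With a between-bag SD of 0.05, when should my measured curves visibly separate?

The assumed rates open a gap of 0.03 pH units per day, provided the treatments stay about 3 °C apart. Warming between top-ups could narrow it, but a typical 40 L polystyrene box at 15 °C admits roughly 10–20 W, melting about 5–10 kg of its 20 kg or more of ice in two days. Centrally buried bags should therefore remain near 0 °C. Refrigerator air may cycle by a degree or two, but each 200 g bag damps those swings, and souring accumulates over days. Halving the gap would take a sustained average near 1.5 °C, an unlikely error that a thermometer in a dummy bag would reveal.

Seawater could also mask acid production. However, its alkalinity is only about 2.3 milliequivalents per kilogram, while tissue buffering is roughly tens of milliequivalents per kilogram per pH unit. It should cause a small, largely shared offset without hiding the divergence.

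The expected iced and refrigerated values are 6.47 and 6.44 on day 1, 6.41 and 6.32 on day 3, 6.29 and 6.08 on day 7, and 6.14 and 5.78 on day 12. With three bags per treatment, the standard error of each difference is 0.05 × √(2/3), or about 0.04. The gaps are therefore about 0.7, 2.2, 5 and 9 standard errors.

The curves should overlap on day 1, show a suggestive split on day 3, and be clearly separated by day 7, when the refrigerated oysters will be about 0.21 units lower. The gap should reach about 0.36 by day 12.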